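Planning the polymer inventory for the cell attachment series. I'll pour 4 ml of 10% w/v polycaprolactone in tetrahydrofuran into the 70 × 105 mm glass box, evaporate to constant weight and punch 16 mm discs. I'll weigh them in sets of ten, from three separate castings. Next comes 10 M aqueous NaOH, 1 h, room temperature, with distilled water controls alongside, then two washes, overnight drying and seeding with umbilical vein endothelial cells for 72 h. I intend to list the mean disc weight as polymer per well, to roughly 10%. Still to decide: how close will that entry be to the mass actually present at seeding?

Let's start with what we have. We spread 400 mg over 73.5 cm², so each 2.0 cm² disc weighs about 11 mg and is roughly 48 µm thick. Drying to constant weight should leave little solvent to lose later.

Now we follow a polymer chain into the alkali. At the surface, its esters are cut and short fragments dissolve. A few micrometres down, it barely encounters hydroxide, because the film is hydrophobic, semicrystalline and far below its melting point. To lose 10%, we would have to strip about 2.4 µm from each face within the hour. At room temperature, we would roughly expect a fraction of a micrometre, enough to change wetting while removing little mass.

Does the attack continue while we wait? The first wash sharply dilutes the alkali and the second removes most of the remainder. Any trace left has too little capacity to consume a milligram of polymer overnight, and the dried film holds very little water. The 72 hours with cells come after the point we care about.

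We can therefore list the measured mean, probably about 11 mg per well. It should match the mean mass at seeding within a few percent, comfortably inside our 10%, although individual discs will vary with casting thickness.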